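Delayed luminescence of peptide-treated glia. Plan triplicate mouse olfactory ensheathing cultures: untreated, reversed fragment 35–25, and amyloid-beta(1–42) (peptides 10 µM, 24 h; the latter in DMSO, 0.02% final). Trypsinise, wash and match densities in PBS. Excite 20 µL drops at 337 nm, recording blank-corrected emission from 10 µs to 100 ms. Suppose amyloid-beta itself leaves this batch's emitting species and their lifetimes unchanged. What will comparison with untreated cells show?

If I follow a treated cell through the experiment, its first experience is a day in peptide and a trace of DMSO, which the untreated cell never meets. Could the solvent change its emission? At 0.02%, DMSO is roughly 3 mM, five times below the commonly tolerated 0.1% and far below the percent levels that usually disturb membranes and mitochondria. The cell then loses most of it during washing, because DMSO crosses membranes readily. A detectable solvent effect seems unlikely.

Next the cell is trypsinised, rounds up, is spun and waits in PBS without glucose. Over tens of minutes, its NADH and flavin redox states may drift, which could alter emission after 337 nm excitation. It also starts settling once in the drop. However, its untreated counterpart goes through the same things, so a false difference would need one group to wait consistently longer. Prompt, interleaved readings of freshly mixed drops should keep that small. The cells will be alive and comparable, although no longer in their adherent state.

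With the emitters and lifetimes unchanged and densities matched, I expect the amyloid-beta and untreated decay curves to overlap within experimental scatter, with no reproducible difference in intensity or kinetics from 10 µs to 100 ms.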